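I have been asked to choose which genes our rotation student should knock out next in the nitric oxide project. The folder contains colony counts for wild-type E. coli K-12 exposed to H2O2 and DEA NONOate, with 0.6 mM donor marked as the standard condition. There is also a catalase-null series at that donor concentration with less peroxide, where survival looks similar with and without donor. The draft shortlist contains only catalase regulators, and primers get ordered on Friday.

That shortlist assumes catalase is the only target, and these counts cannot establish that. Respiration stops at about 0.03 mM donor, favoring iron reduction and Fenton damage. Catalase is only about half inhibited at 0.06 mM and nearly fully at 0.6 mM, which explains our standard condition. But abundant NO also protects cells. With catalase deleted, that protection could be cancelling a pathway that saturated at a much lower dose. I need new counts before choosing genes.

First, I will treat the mutant with 0.06 mM donor and 0.5 mM H2O2, even though that donor dose is weaker in wild type. The peroxide alone should be roughly bacteriostatic.

Second, I will fill in every combination of 0, 0.06, 0.15 and 0.6 mM donor with 0, 0.25, 0.5 and 0.75 mM H2O2, treating exponential cells for 45 minutes at 37 °C in LB buffered to pH 8.

Third, because pH and gas loss alter NO exposure, I will borrow an oxygen electrode, find the smallest dose that halts respiration, and make sure my range runs from there to about fivefold higher.

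Fourth, I will convert counts to surviving fractions, S, and plot I = log10[S(both) / (S(donor) × S(H2O2))] against donor dose. Values below zero mean sensitization, and values above mean protection. A dip at 0.06–0.15 mM that returns toward zero at 0.6 mM would explain the series in the folder.

Fifth, if that dip appears, the student should delete fre in the catalase mutant, since losing flavin reductase should nearly erase it. A separate derivative lacking both ndh and nuo should be hypersensitive to peroxide alone and protected by low and high donor. I will not build the list around the protective mechanism, since iron binding is an unproven explanation.

Only a grid with no sensitization anywhere would support keeping the list confined to catalase. The primer order can wait.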